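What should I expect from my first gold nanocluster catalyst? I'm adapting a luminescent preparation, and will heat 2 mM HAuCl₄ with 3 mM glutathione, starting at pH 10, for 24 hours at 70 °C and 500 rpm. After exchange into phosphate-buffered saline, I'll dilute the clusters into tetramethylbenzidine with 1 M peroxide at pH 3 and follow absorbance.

Your mention of luminescence made me check the details, because a repurposed method can carry over settings that suit only its original aim. With these clusters, the costly one is growth at the natural pH of about 2, which gives normal-looking particles with little catalytic activity.

Your mixture starts heating at pH 10, however, where the product is roughly 30 times as active, and your readout is acidic, as it should be. Expect cores near 1.7 nm and a clear blue signal. Go ahead as written, taking the initial slope at 652 nm minus the usual blank, and diluting if the trace bends early.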